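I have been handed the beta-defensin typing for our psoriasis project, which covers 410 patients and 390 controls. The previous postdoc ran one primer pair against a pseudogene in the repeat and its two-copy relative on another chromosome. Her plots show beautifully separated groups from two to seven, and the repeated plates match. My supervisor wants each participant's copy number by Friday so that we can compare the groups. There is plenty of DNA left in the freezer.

What would these plots look like if a primer-site variant had silenced one pseudogene copy? They would look just as good, with that person sitting one cluster too low on every plate. So I only know how many copies amplified. Friday's column will say "Copies detected by single-locus assay", with the integers unchanged and a note that three means "3 detected, 4 not excluded". I will order multiplex ligation-dependent probe amplification across the functional genes, include the well-clustered samples, and remove that note only where the independent markers agree.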